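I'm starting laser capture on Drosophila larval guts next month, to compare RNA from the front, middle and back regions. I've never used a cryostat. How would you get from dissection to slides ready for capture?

I'd cut unfixed frozen guts lengthwise onto membrane slides. If you only need whole regions, though, cutting them apart straight into lysis buffer is easier and gives better RNA.

Dissect in cold RNase-free PBS, freezing each batch within about 15 minutes. Lay five to ten guts straight in a film of OCT on the floor of a cryomould, with their front ends aligned and marked. Photograph the gastric caeca and Malpighian tubule junction as landmarks, top up gently, freeze on dry ice and store at −80 °C.

Book a cryostat lesson and practise on spare blocks. Let each block equilibrate at −20 °C for 30 minutes, mount it with the flat face outwards, lock the handwheel whenever your hands are near the blade, and cut at 10 to 12 µm. Trim cautiously, because the guts are right at the surface. Collect on UV-treated PEN slides, if those suit your instrument, and keep them frozen.

If practice sections show only short stretches you can't identify, the guts may have frozen tilted. Try freezing the next batch onto OCT already cut flat on the chuck, keeping the head angle and chuck rotation unchanged so they lie in the cutting plane.

Just before capture, fix in ice-cold 70% ethanol for a minute, dip in cold RNase-free water to remove OCT, and stain for 20 seconds in 1% cresyl violet in ethanol. Give 30 seconds each in 70%, 95% and twice 100% ethanol, air dry, and capture within an hour.

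Check RNA from a practice slide first, and again if you change the embedding. Insect 28S rRNA splits, so judge the trace rather than the RIN.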